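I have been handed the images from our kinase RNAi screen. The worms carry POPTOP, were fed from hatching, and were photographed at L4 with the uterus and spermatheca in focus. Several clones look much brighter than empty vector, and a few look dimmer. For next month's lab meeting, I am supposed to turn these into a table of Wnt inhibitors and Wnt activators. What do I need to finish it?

This fluorescence arises when POP-1 and SYS-1 activate a multicopy array of TCF sites. Normal signaling lowers the nuclear POP-1/SYS-1 ratio, partly because LIT-1 drives POP-1 export. In the L4 gonad, though, the array can brighten as POP-1 accumulates, and losing the activator LIT-1 can double or triple its output. Sorting by brightness could put activators in my inhibitor column.

The POP-1 link is correlative and labs' results are mixed, so I will calibrate first. I expect sys-1 RNAi to dim the signal about tenfold, and a temperature-sensitive lit-1 mutant shifted for the final day to brighten it. I will subtract background, divide by matched controls, and set thresholds from control variation. For now, my columns will read "raises reporter" and "lowers reporter."

Next I will pair each bright hit with a pop-1 or sys-1 fragment in one RNAi vector. The increase should vanish, although that only establishes dependence on those factors.

The deciding evidence will be localization and fate. I will image GFP::POP-1 and LIT-1::GFP in the gonad itself, since whole-worm blots can hide local changes. More nuclear POP-1 with less LIT-1 would suggest impaired export.

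Without validated gonadal targets, I will count seam cells as indirect evidence. Sixteen per side is normal, fewer suggests the unsignaled anterior fate, and about 35–45 suggests lost POP-1 repression. Feeding from hatching could miss this, so I must treat mothers, weakening the RNAi for essential genes. I will also divide posterior by anterior nuclear GFP::POP-1 in seam sisters, expecting about 0.75 normally and nearly 1 if asymmetry is lost.

A bright hit with excess nuclear POP-1 and fewer seam cells probably restrains POP-1 and may promote signaling. Anything without corroboration stays unclassified.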